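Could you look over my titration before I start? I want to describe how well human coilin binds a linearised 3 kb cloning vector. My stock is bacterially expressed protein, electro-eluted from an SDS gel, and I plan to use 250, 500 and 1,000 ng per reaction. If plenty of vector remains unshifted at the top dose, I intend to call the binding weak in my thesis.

That titration could understate the binding. Human coilin carries E. coli RNA right through SDS-PAGE and electro-elution, and with that RNA present it leaves free probe that it would otherwise shift.

Make it two titrations from one stock. Mock-incubate one series, and predigest the other at 37°C for 30 minutes before adding vector. For your 500 ng point, start with 0.5 units of RNase A plus 20 units of RNase T1, and scale the other points in proportion.

Load both series together. Reserve a well for vector with just the enzymes, since RNase A can bind DNA, and another for digested coilin without vector, since its co-purified DNA remains and could look like a complex.

Before interpreting any free vector, verify that the digested coilin is soluble and shows no RNA on stained agarose. Once digestion products are removed, A260/280 should be somewhere near 0.5–0.7, though DNA raises it. If digestion fails, anion exchange or on-column 4–8 M urea with refolding is worth attempting, with the same checks. Both are borrowed from other proteins and may not recover binding. Base your thesis wording on the verified, RNA-free series.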